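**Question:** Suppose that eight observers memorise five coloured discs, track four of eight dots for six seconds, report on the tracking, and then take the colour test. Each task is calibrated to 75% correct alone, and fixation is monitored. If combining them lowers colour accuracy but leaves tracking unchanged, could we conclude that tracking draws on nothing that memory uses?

**Best answer:** Look at when each job begins and ends. One runs entirely inside the other, so they don't meet on equal terms. The outer job has to last through the whole inner one, and people probably favour whatever is actively unfolding. A shared shortage can then appear in just one score.

Here the colours are the outer job, and tracking may be protected at their expense. You could declare it independent when it isn't. Your colour test also follows another response, which could deepen the imbalance.

Putting tracking inside the retention interval can hide its cost even when both tasks are calibrated and tracking is reported first, so that result wouldn't support your conclusion. Show the colours and the rings marking the targets together for about 1.2 seconds. Remove the rings, whiten the discs and run the motion. When it stops, display both probes at once, and only then ask one randomly chosen question. Use the same displays for single-task baselines, collect roughly 250 responses per task and load from each observer, and look for a cost in each task.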